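After a few days in the refrigerator, a preparation of respiratory syncytial virus still binds antibodies that report its total F protein. Yet antibodies specific for that protein's original shape may find almost nothing, because it refolds spontaneously and irreversibly.

Or take ACE2, an enzyme that trims the ends of proteins. Plenty accumulates in a culture, but much of it lacks the tag needed to purify it, probably because the enzyme trims itself as the days pass. Both times, knowing how much you have conceals what has become of it.

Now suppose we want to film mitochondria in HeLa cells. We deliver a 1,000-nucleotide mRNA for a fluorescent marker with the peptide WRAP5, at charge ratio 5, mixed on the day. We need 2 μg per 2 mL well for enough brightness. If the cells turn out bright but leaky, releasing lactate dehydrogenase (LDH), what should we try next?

Our recipe lists totals, but its ingredients are free to rearrange, so equal totals need not behave equally at different times. Total peptide is our counterpart of total F or total ACE2. The harmful portion is probably the free peptide, which may gradually join particles or stick to the tube. Judge by the first day alone and we might discard a usable carrier.

Those protein workers want to preserve the starting form. We may want to lose it, and that you have to be told: fresh WRAP5 particles at this dose release roughly 20–40% of maximal LDH, while particles stored mixed for 30–90 days release very little and still express well.

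So vary the age next. Keep the composition, hold the assembled particles at 4 °C for a month, and test them beside a fresh mix. The evidence is slender, so measure both leakage and expression at 24 hours. If both collapse, suspect lost material. If only leakage does, start filming.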